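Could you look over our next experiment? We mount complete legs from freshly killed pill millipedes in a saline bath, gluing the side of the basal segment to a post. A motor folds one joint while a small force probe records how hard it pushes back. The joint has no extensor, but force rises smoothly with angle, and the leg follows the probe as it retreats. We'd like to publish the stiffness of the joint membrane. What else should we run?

A detached leg can still hold hemolymph, and a force probe cannot distinguish pressurized fluid from a deformed membrane. If the coxa is narrow, your motor may be generating the pressure that pushes back. Your slope could therefore greatly overstate membrane stiffness.

Inspect the coxal opening and keep glue clear of it, remembering that even an unglued opening may retain fluid. Then use the same angles and speed throughout this plan.

1. Record repeated cycles in order. Fading force may indicate leakage.
2. Remove the coxa, remount with the cut end open, and repeat. A sharp drop suggests local hydraulics.
3. Cut both segments flanking the joint at mid-length and measure again with open ends. This preparation gives your candidate elastic response.
4. If restoring force remains, cut the ventral membrane, sparing the dorsal hinge, to see whether it depends on that membrane.

The evidence for fluid retention is preliminary, and injury could also reduce force. Before publishing, cannulate fresh legs and measure torque (force times perpendicular lever arm) across angles at several controlled pressures, including bath pressure.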